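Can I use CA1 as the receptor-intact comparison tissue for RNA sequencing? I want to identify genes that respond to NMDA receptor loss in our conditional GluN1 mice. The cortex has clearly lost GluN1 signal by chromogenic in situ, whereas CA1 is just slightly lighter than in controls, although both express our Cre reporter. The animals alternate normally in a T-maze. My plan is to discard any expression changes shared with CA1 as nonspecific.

A slightly lighter band can arise when some neurons lose both gene copies while their tightly packed neighbors keep producing plenty of stain. Those neighbors may also support normal alternation. Your comparison tissue could therefore be about half knockout neurons, and your filter could discard the very genes you want. That fraction is only weakly established and may differ in your mice.

Before sequencing, classify CA1 neurons one at a time in several age-matched mutants and floxed controls. Hold each near −77 mV in a magnesium-free bath containing GABA blockers and 15 µM glycine, and make sure it shows spontaneous synaptic events. Wash in 20 µM NBQX. If slow events remain and 50 µM D-AP5 abolishes them, the cell has synaptic NMDA receptors, as virtually every control should. If there were only fast events and NBQX silences them, it is negative.

Report the negative proportion, animal count and binomial interval, accounting for cells that share an animal. Reporter counts cannot substitute, because labeling needs only one recombination event. If many cells are negative, or you cannot record, drop the filter and compare each region with floxed controls.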